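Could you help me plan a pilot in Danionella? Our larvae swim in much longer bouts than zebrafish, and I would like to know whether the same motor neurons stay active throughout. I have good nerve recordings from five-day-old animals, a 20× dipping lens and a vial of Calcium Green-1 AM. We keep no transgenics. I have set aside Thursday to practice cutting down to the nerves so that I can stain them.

Spend Thursday practicing skin removal instead. Dye seems to enter motor axons within muscle, so cutting deeper could sever them or expose interneurons to staining.

Anesthetize, skin both flanks at midbody, and preserve all the muscle. Cover it with dye at 50 µg/mL in Ringer's, shielded from light. Allow sixty minutes before rinsing, or somata may be dim.

In zebrafish, expect most nearby motor neurons and few sensory neurons to label, although support is thin. For Danionella, treat identities as provisional until you can check identical Rhod-2 AM loading against a GFP motor neuron reporter.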